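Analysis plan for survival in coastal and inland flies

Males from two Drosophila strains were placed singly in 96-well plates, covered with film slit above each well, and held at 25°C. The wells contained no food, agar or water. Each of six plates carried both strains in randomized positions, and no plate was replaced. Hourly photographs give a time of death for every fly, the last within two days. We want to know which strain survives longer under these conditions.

We will compare the strains directly on their recorded death times, using a log-rank test stratified by plate. Time will run from loading to the last detected movement. We will present Kaplan–Meier curves and each strain's median survival with a 95% confidence interval.

Unchanged plates can make such a comparison misleading when flies spend weeks sealed above moist food. Water then condenses in the wells and appears to kill some strains more readily than others, which calls for fresh plates every 2–3 days. Our wells held nothing but a fly, so there was no moist material to supply droplets, and the whole run ended within two days. That concern does not apply, and we need neither a repeat with transfers nor an analysis by plate age.

All deaths will therefore count as events, apart from flies recorded as injured during loading, which will be excluded and listed. A difference between the curves will be reported as a strain difference in survival without food or water.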